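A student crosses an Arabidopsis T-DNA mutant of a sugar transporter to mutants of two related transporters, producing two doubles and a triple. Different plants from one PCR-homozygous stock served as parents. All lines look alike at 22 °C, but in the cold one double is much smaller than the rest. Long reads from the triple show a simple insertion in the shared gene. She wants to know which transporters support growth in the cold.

**1. What does the triple's sequence establish about the doubles?**

It leaves their structure undetermined. PCR shows only that the insertion is present and the intact allele absent. One stock can hold versions with and without a large adjacent duplication, and each cross can fix a different one without visible effects at 22 °C.

**2. What should she measure?**

She should obtain long reads from every line, using the experimental seed generation, and assemble each locus separately. Across several hundred kilobases on both sides, she should divide windowed depth by the genome-wide median. Values near 1, 1.5 and 2 indicate no duplication, a heterozygous one and a homozygous one. Split reads give breakpoints and orientation.

**3. When can she credit the transporters?**

The defect should recur when she rebuilds the double with an independent allele of the shared gene. She should also test any variant for cosegregation with small size. How often relatives differ is unknown, but distinct size classes among parental plants grown in the cold would suggest that her stock is mixed.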